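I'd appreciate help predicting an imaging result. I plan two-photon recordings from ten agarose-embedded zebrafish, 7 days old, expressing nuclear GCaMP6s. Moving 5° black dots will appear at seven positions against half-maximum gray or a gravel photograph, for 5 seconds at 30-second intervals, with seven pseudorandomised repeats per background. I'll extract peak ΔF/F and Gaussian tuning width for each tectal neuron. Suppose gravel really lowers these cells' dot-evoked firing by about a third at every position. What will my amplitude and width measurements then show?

Reading ΔF/F as firing works best in cells with a quiet baseline, moderate bursts and time to recover between stimuli. Larval tectal neurons responding to small dots generally fit that description, but nuclear GCaMP6s deserves a check because it is slow and its calcium binding is cooperative.

Nonlinearity could alter both measurements. If fluorescence rose as firing to a power of roughly 1 to 1.5, a one-third reduction would appear as a drop of about 33 to 46%. However, a power law still scales every position by the same factor, leaving Gaussian width unchanged. Appreciable narrowing would require the flanks to disappear below a threshold on gravel, or the peak to saturate on gray. That can happen in the weakest and strongest responders, but a one-third change is modest, and cells with clear, intermediate responses should keep their shape. The slow nuclear signal mostly integrates each burst, and with a decay of several seconds, little remains after 30 seconds.

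The ratio also assumes comparable baseline fluorescence. Gravel could alter tonic activity or the amount of display light reaching the detector. To cause a one-third drop by itself, though, it would have to inflate the denominator by 50%. That is unlikely with a stationary background, an immobilised fish and ordinary optical filtering, and comparing raw prestimulus fluorescence will confirm it.

You should therefore see lower peak ΔF/F on gravel, by roughly a third or somewhat more, with preferred positions and tuning widths essentially unchanged in well-fitted cells. Fit amplitude and offset freely, and compare the same neurons on both backgrounds. Expect noisy widths for weak cells or those responding at only one of the seven positions. A substantial narrowing among robust, unsaturated responders would suggest something beyond the uniform reduction you propose.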